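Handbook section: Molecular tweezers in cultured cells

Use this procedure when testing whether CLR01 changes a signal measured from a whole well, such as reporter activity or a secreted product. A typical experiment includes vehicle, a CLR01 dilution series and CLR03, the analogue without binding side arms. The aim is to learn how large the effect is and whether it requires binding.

1. Titrate each compound under assay conditions by MTT and nuclear counts, because a nonbinding molecule can still harm cells. Serum-free human fibroblasts tolerate 50 µM CLR01, yet CLR03 can impair them above 16.7 µM within 24 hours. That boundary is provisional.
2. Give each compound its own ceiling at 90% of vehicle viability, because damaged controls lose signal and disguise inhibition.
3. Match concentrations only beneath both ceilings, where differences can be attributed to binding.
4. Judge stronger CLR01 treatments against vehicle and leave their specificity open, since dilute CLR03 cannot control for them.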